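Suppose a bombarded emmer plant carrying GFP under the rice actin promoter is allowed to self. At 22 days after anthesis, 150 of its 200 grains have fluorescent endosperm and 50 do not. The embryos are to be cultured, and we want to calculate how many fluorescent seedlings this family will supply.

Answering 150 confuses inheritance with expression. Double fertilization normally gives both tissues the same inserts, but either may leave them silent. The expected yield from bright grains is therefore 150p, where p is the probability that a seedling glows given that its endosperm does. The perfect 3:1 ratio involves only endosperm, so it cannot determine p.

Germinate a sample of their embryos, counting a fluorescent and b dark seedlings. Then p is estimated by a/(a+b), giving 150a/(a+b). Dark grains seldom add any. Although p averages roughly 0.9, it is zero in some events, so measure it for each.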